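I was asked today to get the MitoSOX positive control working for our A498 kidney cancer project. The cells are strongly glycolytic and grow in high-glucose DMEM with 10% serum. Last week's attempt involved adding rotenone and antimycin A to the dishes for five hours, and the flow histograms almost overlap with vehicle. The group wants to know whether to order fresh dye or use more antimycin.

I'd change the medium first. With glucose available, glycolytic cells may barely respond even to 100 µM antimycin, probably because they keep making ATP and NADPH. Starvation alone may do little too. The large rise comes from giving the inhibitors while glucose is absent.

I'll rinse twice with warm PBS, then add glucose-free DMEM containing normal glutamine and cystine, 0.5 µM rotenone and 100 µM antimycin A, also trying 1–10 µM. I'll use dialyzed serum, since ordinary serum would return about 0.5 mM glucose. After 4–6 hours, I'll stain for 30 minutes with 5 µM MitoSOX in glucose-free buffer, which rules out standard HBSS, then wash and read promptly.

The evidence is narrow and other labs' results vary, so I need to check vehicle and inhibitors, each with and without glucose. I'll include a viability dye and compare live-cell medians. If these cells are high in SLC7A11, starvation could kill them within that window, and I'll have to harvest earlier.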